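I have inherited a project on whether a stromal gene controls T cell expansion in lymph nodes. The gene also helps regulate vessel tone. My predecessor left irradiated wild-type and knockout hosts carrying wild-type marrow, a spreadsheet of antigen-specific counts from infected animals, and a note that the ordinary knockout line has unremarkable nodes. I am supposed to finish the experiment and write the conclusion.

What fills a node before anything divides? Lymphocytes get trapped there, precursors included. With iNOS, irradiated deficient hosts can lose that trapping while intact knockouts keep it, enough to flip the apparent effect. So the note about our ordinary line cannot vouch for these chimeras. The precedent is slight and may not extend to my gene, but I can test it.

The spreadsheet lacks baselines. I need infected and uninfected mice for each chimera and for both unirradiated genotypes. Knockout-into-knockout animals would also tell me whether the phenotype survives transplantation. I will collect a fixed node set before effectors leave, then blood and spleen later.

My first calculation will be each group's infected over uninfected geometric mean, for all cells and for bystanders. I will compare those using the group-by-infection interaction on log counts, with intervals.

If swelling matches, I can read expansion and check it against intact mice, attributing it to radioresistant cells. If only the knockout hosts sit near one, I will write "unresolved," whatever the frequencies say, and look into conditional deletion.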